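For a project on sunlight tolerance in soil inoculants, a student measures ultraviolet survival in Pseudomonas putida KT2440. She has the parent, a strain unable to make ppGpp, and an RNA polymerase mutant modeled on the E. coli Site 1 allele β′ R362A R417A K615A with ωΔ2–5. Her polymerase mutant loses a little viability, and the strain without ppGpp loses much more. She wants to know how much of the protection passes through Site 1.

**1. Do her plates show that Site 1 matters only slightly?**

They do not. A mild defect can mean either an unimportant site or an incompletely disabled one. Her template allele came from low-resolution structures and mostly removes phosphate contacts, so guanine can still be recognized. In E. coli it greatly understates the site's role, whereas losing base recognition makes cells almost as sensitive as losing ppGpp. Leftover binding could explain this, but that must be measured.

**2. What should she build, and how can she tell that it is inactive?**

She should classify the base, sugar and phosphate contacts in the best elongation-complex structure, then check their conservation in P. putida. Her new template should be E. coli β′ K615A I619A D622A Q623A, with ω untouched. I619 packs against guanine, D622 and Q623 read its pairing edge, and K615 touches the backbone.

In another species this design is only a hypothesis. To test it, she should titrate parental and both mutant elongation complexes against 0.1 µM radiolabeled ppGpp, spot them onto nitrocellulose, and fit fraction bound = Bmax × C/(Kd + C). Here C is complex concentration and Bmax is maximal binding. The parent should bind measurably, and a disabled site should give too little signal to fit. She should watch for precipitation above about 12.5 µM and confirm that ppGpp no longer enhances pausing in single-round transcription.

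**3. What would tie the site to survival?**

Across ultraviolet doses, the verified mutant should approach the ppGpp-null strain if this route dominates. Combining the two defects should add no sensitivity at doses with countable survivors, which argues against an independent polymerase fault. Growth without amino acids and rRNA repression during starvation should persist, unlike in an E. coli Site 2 mutant. Finally, she should assay lesion removal within 40 minutes, because later samples can hide a repair delay.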